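A receptor model that holds its ligand the wrong way round is easily mistaken for a failure. Yet it can be the best model for drug screening, possibly because its pocket suits other active compounds. Modellers who insist on the crystal pose discard it untested. Whenever candidates must look typical to be examined, the unusual successes disappear.

Users of our sequencing facility should bear this in mind for requests like the following.

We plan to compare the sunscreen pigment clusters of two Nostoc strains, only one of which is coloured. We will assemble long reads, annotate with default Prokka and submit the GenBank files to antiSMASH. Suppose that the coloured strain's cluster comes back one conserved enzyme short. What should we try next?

This pipeline also rejects candidates before anyone examines them. Predicted genes correspond to the receptor models, and keeping clear of predicted RNAs corresponds to matching the crystal pose. A real gene could fail that test and send you hunting for a replacement enzyme needlessly.

Default Prokka removes coding sequences that overlap an RNA prediction, including a doubtful tRNA on the other strand. We can only suspect this in your strain, so rerun both genomes in antiSMASH from unannotated FASTA with `--genefinding-tool prodigal`. That option does nothing for records already annotated. Then search the DNA for the enzyme with tblastn. If the filter was responsible, you should find a full reading frame between the expected neighbours, overlapping Prokka's RNA.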